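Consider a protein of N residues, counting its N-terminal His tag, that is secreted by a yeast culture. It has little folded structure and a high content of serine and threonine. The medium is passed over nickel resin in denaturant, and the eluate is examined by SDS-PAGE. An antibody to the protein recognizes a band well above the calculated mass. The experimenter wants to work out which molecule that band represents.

The molecules in the eluate have passed through cleavage, glycosylation and selection on resin. Cleavage leaves residues s through e, with polypeptide mass P ≈ 110 × (e − s + 1) Da. Glycans and anomalous migration add an unknown apparent mass G, so the gel reports A = P + G. Since G can exceed the mass removed, A > 110 × N is compatible with severe truncation.

Selection does not force s = 1 either. Tagless pieces can copurify even in guanidine, probably through native histidines, though confirming that requires mutation. We therefore need separate evidence for each unknown.

1. List candidate boundaries. Mark exposed lysines and arginines as possible yapsin sites, then glycosylation-prone regions and histidine clusters, even three alternating histidines. A cut separating the tag from both features predicts a slow, tagless, resin-binding fragment.

2. Test the ends. Compare tag and target blots, ideally with constructs tagged at opposite termini. Seeing only the C-terminal tag suggests s > 1. Stain a gel too, since small fragments can escape blotting.

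3. Measure s, which is the decisive step. Edman sequence every major band, including the highest, allowing for mixed starts. Because e ≤ N, P is at most about 110 × (N − s + 1) Da. Peptide mass spectrometry with a nonspecific search confirms identity, but can miss long or glycosylated peptides and detect leader peptides from minor species.

4. Explain G. Without N-glycosylation sites, periodic acid–Schiff staining and a downshift with broad-specificity α-mannosidase support O-mannosylation. Include an enzyme-only lane. PNGase F leaves O-glycans attached. The digested band does not measure P, because digestion may be partial or accompanied by proteolysis.

5. Date the cut. A pattern unchanged by inhibitors during purification points to earlier cleavage. Remeasure s in any protease knockout, since another protease may cut nearby.

No fixed factor converts A into P. Accept an assignment only if it explains the start, both blots, binding and small fragments. Without evidence that s = 1 and e = N, report apparent mass, reactivity and possible truncation.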